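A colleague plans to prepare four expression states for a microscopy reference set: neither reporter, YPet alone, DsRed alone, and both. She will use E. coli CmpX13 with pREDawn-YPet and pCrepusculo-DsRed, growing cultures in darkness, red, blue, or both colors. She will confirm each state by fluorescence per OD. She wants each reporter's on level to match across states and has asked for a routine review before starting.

The DsRed on levels will not match. Her DsRed-only culture grows in darkness and her double-positive culture in red, and beside pREDawn, DsRed per OD is lower without red than with it.

She should put YPet on inverter-free pREDusk and reassign the treatments. Darkness then gives both reporters, red gives DsRed alone, blue gives YPet alone, and both colors give neither. Maximal YPet will be roughly sevenfold lower.

Is that sure to work? For this strain and these reporters at moderate blue, she can rely on it: each reporter follows only its own color. That is known even though the cause of the pREDawn effect is unsettled. The assurance doesn't cover very strong blue, which may trigger either red circuit, or other strains and outputs. Merely lowering pREDawn's output would be an attempt that needs retesting.

She should confirm her setup by reading both reporters across a red-by-blue grid from zero to her working maxima. Keeping pREDawn would require passing that grid in triplicate. I recommend proceeding with pREDusk.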